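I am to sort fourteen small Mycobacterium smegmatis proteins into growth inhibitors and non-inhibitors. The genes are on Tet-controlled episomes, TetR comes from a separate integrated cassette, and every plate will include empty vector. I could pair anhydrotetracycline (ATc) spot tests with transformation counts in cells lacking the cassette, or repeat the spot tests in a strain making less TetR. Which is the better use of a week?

ATc toxicity needn't occupy me, because empty vector on the same plates would reveal it. What bothers me is trusting a limited input to bring out every response. Below its threshold, a capable system looks just like an incapable one. Antibody staining that finds the protein LRRK2 in human immune cells can leave normal mouse cells looking like knockouts, probably because they simply contain less.

My threshold is the amount of protein needed to stop growth. If induction falls short for some genes, I will undercount inhibitors. The weaker-repressor strain offers no assurance, since ATc can fail to relieve repression fully even with less TetR or more inducer.

I'll therefore transform all fourteen into cells without TetR, using equal DNA and including empty vector and a known inhibitor. The same preparations must transform uninduced TetR cells normally. Inhibitors should yield a thousandth of the vector's colonies per microgram or fewer, whereas a tenth is unconvincing. I'll start with a cutoff of 0.01 and accept a reproducible positive from either assay.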